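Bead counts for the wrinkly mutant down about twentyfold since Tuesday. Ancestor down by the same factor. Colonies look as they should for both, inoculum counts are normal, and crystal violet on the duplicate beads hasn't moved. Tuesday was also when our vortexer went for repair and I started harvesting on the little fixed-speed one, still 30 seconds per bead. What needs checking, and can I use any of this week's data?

The replacement vortexer is almost certainly removing or dispersing less biofilm, since both strains fell equally while biomass held steady.

1. Stain harvested beads with crystal violet beside unharvested and sterile ones to see what remains.
2. Harvest matched beads of both strains on the small vortexer and a borrowed full-power one. Restored counts confirm the cause.
3. If you can't borrow one, try 1, 2 and 4 minutes, or brief bath sonication, and use the time where counts plateau.

Your crystal violet, inoculum and morphology data are usable. Don't pool the bead counts with earlier ones or multiply by twenty. Mutant to ancestor ratios are provisional, because wrinkly biofilm may detach differently, but are usable if the comparison gives matching ratios on both machines. Repeat anything crucial.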